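The mouse line Ucp1-CreERT2 is meant to delete genes in brown fat alone. RNA tests on likely organs support that reputation, but a broad survey with a fluorescent reporter also reveals activity in a few cells of the brain's choroid plexus. A tool's list of targets is only as complete as the search that produced it, and extending it takes another kind of evidence.

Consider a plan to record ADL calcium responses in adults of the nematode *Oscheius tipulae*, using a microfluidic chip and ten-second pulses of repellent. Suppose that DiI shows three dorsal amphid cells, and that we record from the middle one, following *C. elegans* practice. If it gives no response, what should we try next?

The dye's list of targets, like the mouse line's, comes from a limited search, in this case in another species. The silent cell may not be ADL, and raising the dose could merely strengthen a false claim that ADL is insensitive.

There is a precedent. In *Pristionchus pacificus*, a row resembling the familiar ASK, ADL, ASI is most likely ADF, ASK, ADL, with two cilia on a swollen base belonging to the first cell. That justifies checking *Oscheius*, but doesn't supply its map.

The next step is therefore anatomical. Collect stacks through the nerve ring and follow each filled axon. Look for one that avoids the amphid commissure, enters the ring from the side and forks dorsally and ventrally. Trust this route over cilium number, which varies between homologs, and repeat the recording on that cell as the putative ADL.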